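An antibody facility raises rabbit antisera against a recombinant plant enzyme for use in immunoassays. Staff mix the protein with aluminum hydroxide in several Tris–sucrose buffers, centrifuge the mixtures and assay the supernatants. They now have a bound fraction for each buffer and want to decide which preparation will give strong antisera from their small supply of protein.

The natural first choice is the largest bound fraction. That number comes from a mass balance, f = 1 − free protein/total protein, which contains no information about the state of the particles or the rabbit's response to them.

The particles are charged, and dissolved ions screen their charge according to the ionic strength, I = ½Σcz², where c is concentration and z is charge. Sucrose contributes zero, and 10 mM Tris at pH 8 gives about 5 mM. Adding 140 mM NaCl contributes ½(140 + 140) = 140 mM. Preparations with identical f can therefore be physically quite different, and the salted one can immunize much better. Aggregation may explain this, but that is unproven.

It follows that salt must be tested separately and judged by titer. Start with 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8 in the finished suspension. Recheck binding and folding, and standardize handling. Because the direct evidence comes from mice and another protein, compare rabbit titers with and without NaCl at fixed aluminum, ideally at three protein doses spanning a hundredfold range.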